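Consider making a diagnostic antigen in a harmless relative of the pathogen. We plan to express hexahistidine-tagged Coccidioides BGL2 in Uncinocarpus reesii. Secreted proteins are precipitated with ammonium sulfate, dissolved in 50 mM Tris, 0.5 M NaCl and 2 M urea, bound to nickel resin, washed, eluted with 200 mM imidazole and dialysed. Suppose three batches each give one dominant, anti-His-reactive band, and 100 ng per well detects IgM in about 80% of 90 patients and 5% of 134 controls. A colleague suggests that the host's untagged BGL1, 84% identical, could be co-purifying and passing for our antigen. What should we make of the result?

We should take the result as good evidence that we have made recombinant BGL2 and that it is a useful diagnostic antigen, with about 80% sensitivity and 95% specificity in this panel. Host BGL1 is very unlikely to be passing for it.

The 84% identity sounds troubling, and it would matter if we were separating the proteins by size, charge or an antibody against BGL2. Both may well come down in ammonium sulfate. Nickel resin, however, selects for a run of exposed histidines, which our construct has and BGL1 lacks. Similarity elsewhere in the sequence does not supply that affinity. The 0.5 M NaCl suppresses ionic sticking, and the 2 M urea discourages loose associations between proteins, so most BGL1 should leave in the flow-through and washes.

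For BGL1 to account for the result, it would have to bind well without a tag, survive washing in quantity and hide beneath the anti-His-reactive band in all three batches. One dominant band that carries the tag is far more simply explained as our protein. We cannot exclude a trace of BGL1, but it would contribute little of the 100 ng in each well, and patient and control sera meet the same coating, so any effect is already included in the measured performance.

The preparation detects roughly 72 of 90 patients while reacting with about 7 of 134 controls, and we can proceed with it as our BGL2 antigen.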